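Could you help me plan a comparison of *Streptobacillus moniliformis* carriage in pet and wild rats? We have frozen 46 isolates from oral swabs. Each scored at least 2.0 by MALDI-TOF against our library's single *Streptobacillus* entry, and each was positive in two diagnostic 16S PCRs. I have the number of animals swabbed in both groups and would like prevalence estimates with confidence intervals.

Confirm what you are counting first, because these results establish only *Streptobacillus* sp. A sister species shares many protein peaks and primer sites. With no library entry of its own, it can pass all three tests even when distant relatives fail, inflating either prevalence.

1. Sequence nearly the whole 16S gene, including the variable first 300 bases. Expect true members to be almost identical to the type strain. A 98% cutoff merges species.
2. Align and concatenate *groEL*, *recA* and *gyrB*, and build a bootstrapped maximum-likelihood tree with type strains and confirmed isolates. Count only isolates inside the *S. moniliformis* cluster.
3. Settle doubtful placements by average nucleotide identity against the type strain in both directions, using the 95–96% boundary.
4. Divide confirmed carriers by animals swabbed in each group, giving Wilson intervals if the animals were sampled independently. Report unresolved isolates separately.

Evidence for this misidentification is thin and laboratories' results are mixed, so compare your original calls with the sequences to see whether it affects your collection.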